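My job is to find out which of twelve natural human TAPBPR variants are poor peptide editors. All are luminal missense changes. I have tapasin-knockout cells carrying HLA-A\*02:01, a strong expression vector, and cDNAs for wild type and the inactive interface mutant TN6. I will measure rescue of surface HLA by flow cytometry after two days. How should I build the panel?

My scale would take its zero from a nearly intact protein, made in great excess. A small disabling change often leaves something working, and abundance can turn that remnant into a full-sized response. Pichia yeast that secrete strongly from a methanol-inducible promoter can stain just as darkly on colony blots without methanol, probably because a little uninduced output accumulates and saturates the stain.

So in what sense is TN6 inactive? It fails to bind folded MHC-I. But native TAPBPR stays mostly in the ER and Golgi, among molecules that are still folding. A variant that could help those along without editing would score as healthy, and I would miss the very defects I am looking for.

Full-length TN6 does in fact rescue surface HLA-A\*02:01, probably by such chaperoning. Rescue becomes sensitive to TN6 when TAPBPR is anchored so that it reaches the surface. I will therefore fuse each luminal domain to the HLA-G transmembrane domain, first running wild type and TN6 with both anchors beside empty vector. Scored as (mutant − vector)/(wild type − vector), TN6 should be high in native form and near zero as a chimera. If so, I will test the twelve as chimeras, measure total and surface TAPBPR, and confirm low scorers by peptide exchange with purified ectodomains.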